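Being fed isn't the same as being adequately nourished, and the gap gets blamed on other things. That links today's reading.

Mouse pups separated from their mothers and weaned early are light and high in stress hormone on recovery gel, yet nearly normal on moistened chow. What looks like a separation effect is possibly malnutrition, as the gel is low in protein and lacks vitamins.

Nematode larvae mature on a full ration of heat-killed bacteria but can arrest after a modest dilution, although they tolerate much greater dilution of live food. Heating probably destroys nutrients, leaving an apparently sound diet with little margin.

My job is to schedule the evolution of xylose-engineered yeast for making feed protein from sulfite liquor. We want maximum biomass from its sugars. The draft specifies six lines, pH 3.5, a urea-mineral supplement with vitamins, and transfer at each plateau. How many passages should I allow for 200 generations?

Counting plateaus assumes that growth ends when fuel does, but a thin diet can end it sooner. My supplement could be the gel, and my plateau the larval arrest. Since xylose is consumed last, I could log 200 generations that probably never select for using it, then blame liquor toxicity for the poor yield.

I'll schedule around four lines with 10 g/L yeast extract and two with minerals. Restarting at OD600 0.1 and reaching about 20 gives 7.6 generations, so the rich lines provisionally need 27 passages, with xylose consumption confirmed at transfer. I'll also reserve time to rank isolates by residual xylose and biomass in concentrated mineral-supplemented liquor, because only some extract-evolved lines perform there.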